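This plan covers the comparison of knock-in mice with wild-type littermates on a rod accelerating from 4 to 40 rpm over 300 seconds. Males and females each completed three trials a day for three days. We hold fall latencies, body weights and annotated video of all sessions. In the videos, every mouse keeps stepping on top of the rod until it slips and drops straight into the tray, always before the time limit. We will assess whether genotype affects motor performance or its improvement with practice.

**Choice of endpoint.** Fall latency becomes ambiguous when mice grip the rod and are carried around with it. It then mixes time spent keeping pace with time spent holding on, and a difference in grip or motivation can pass for poor coordination. Such data need to be divided at the first passive rotation. Here, every animal steps until it drops, so walking time equals fall latency and there is no later phase to separate. We will use latency to fall as recorded, without rescoring.

**Model.** We will fit a mixed model with genotype, sex, trial and their interactions as fixed effects, and a random intercept for each mouse. We will report the mean genotype difference in seconds with its 95% confidence interval. A secondary model will add body weight. No trial reached the limit, so a faster ramp is unnecessary.

**Interpretation.** Shorter latencies in knock-ins will be reported as a reduced ability to keep pace, consistent with impaired coordination. Motor learning will be judged separately, by comparing improvement across trials between genotypes.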